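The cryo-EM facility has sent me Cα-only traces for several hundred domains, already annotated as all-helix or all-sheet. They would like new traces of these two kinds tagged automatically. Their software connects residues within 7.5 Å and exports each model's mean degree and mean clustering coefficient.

I expect overlap at 7.5 Å, probably because helices and sheets both form triangles there. The same averages should separate near 5.5 Å, then fail by 5.0 Å as the graphs shrink towards bare backbone. So I'll rebuild across 5.0–8.5 Å, stepping by 0.1 Å below 6 and keeping chain neighbours. At each distance I'll fit a logistic regression on both averages, choosing the distance on training families. That narrow window comes from high-resolution crystal structures, so I must check it on held-out families of these traces.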